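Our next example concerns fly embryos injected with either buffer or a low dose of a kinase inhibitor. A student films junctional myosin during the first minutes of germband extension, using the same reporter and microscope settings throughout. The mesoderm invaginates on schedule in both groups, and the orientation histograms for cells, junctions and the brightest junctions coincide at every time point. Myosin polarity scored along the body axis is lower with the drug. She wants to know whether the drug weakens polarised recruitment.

When would such a score deceive us? It would if unequal pulling had turned the bright junctions closer to the axis in one group, lifting its score without adding myosin. But her orientation histograms coincide, so alignment affects both groups equally. She should go ahead with her usual score, compare embryo means with a confidence interval, and read the drop as weaker polarised recruitment. Reports on how pulling affects myosin disagree, so look at those same histograms when you try this in your own tissue.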